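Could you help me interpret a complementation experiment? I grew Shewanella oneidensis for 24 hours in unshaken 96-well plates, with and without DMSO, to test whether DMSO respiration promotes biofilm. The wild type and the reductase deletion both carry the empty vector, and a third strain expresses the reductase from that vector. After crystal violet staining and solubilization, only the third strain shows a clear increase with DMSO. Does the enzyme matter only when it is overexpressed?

Each reading combines stain from the air–liquid ring and the oxygen-poor bottom. DMSO may act mainly on the bottom, while an empty vector can thicken the ring enough to conceal a doubling. Your totals therefore cannot rule out a native response.

Repeat with plasmid-free wild type and mutant alongside your three strains, all with and without DMSO. Before adding solvent, photograph the dried wells from the side and below, and score ring and bottom separately. Then compare bottom responses between strains. Not every vector need behave this way, and the plasmid-free pair will show whether yours does.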